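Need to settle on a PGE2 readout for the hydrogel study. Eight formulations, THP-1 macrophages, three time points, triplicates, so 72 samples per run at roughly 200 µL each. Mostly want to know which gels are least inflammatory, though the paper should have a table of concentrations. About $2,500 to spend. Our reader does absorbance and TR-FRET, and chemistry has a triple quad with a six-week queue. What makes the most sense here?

I'd use a PGE2 HTRF kit. It needs only about 10 µL per well, has no washes, and fits all 72 samples in duplicate with standards on one 384-well plate. A kit of around 500 tests should cover two runs plus a pilot and will probably fit your budget, but get a quote and confirm your reader's filters.

1. Pilot untreated cells, a 100 ng/mL LPS control and one gel at several dilutions. THP-1 PGE2 output can be modest, so confirm a useful window first.

2. Incubate each gel without cells, with and without a PGE2 spike, to catch interference or uptake. A gel that absorbs PGE2 will look falsely benign.

3. Spin supernatants, freeze aliquots at -80 °C, and assay each run together against standards in your medium. Measure viability too, since toxic gels can also read low.

4. Join the triple quad queue now for about a dozen samples spanning the range, run with a PGE2-d4 internal standard. Immunoassays can overread in macrophage supernatants, probably by detecting related prostanoids, which matters more for your table than your ranking. Your kit and cells may be unaffected, so compare paired aliquots, and label the table as immunoreactive prostaglandins by HTRF unless the methods agree.

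ELISA is better if the pilot shows you need more sensitivity, though duplicates take two or three plates per run. Put any leftover money towards TNF or IL-1β, because PGE2 alone is a thin basis for calling a gel least inflammatory.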